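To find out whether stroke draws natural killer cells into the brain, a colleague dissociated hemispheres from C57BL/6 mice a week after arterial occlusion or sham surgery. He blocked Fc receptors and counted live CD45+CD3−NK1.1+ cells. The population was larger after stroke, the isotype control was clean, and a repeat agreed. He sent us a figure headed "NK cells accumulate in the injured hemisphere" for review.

The heading is premature, because nothing in his gate excludes myeloid cells. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ cells can themselves display NK1.1. Microglial upregulation of its gene, Klrb1c, suggests real expression, which would pass all his controls. Findings vary between labs, and he must test whether stroke does the same.

We advised adding CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. He should first separate CD45-intermediate CX3CR1+ microglia and CD45-high macrophages bearing CX3CR1 or F4/80, then see where his original population falls. CD11b alone is no reason for exclusion, since mature NK cells express it. Only nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells should count, with CD49a distinguishing type 1 innate lymphoid cells. True accumulation should survive this and appear in NKp46-stained sections, with spleen as the positive control.

For now, he has not established an increase in any innate lymphoid population. His legend should read: "CD45+CD3−NK1.1+ cells increased, although this gate does not distinguish NK cells from NK1.1-expressing microglia, macrophages or other innate lymphoid cells."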